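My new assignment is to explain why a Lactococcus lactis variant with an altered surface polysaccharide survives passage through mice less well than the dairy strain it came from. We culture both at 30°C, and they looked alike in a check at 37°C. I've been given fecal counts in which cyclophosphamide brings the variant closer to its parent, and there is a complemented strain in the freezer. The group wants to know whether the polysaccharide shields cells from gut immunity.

Normally I'd take the 37°C check as proof of fitness and the rescue as proof of immunity, but that treats a mouse as a fixed incubator. Mice run from about 36.5°C by day to 37.8°C at night, and cyclophosphamide can lower that by around a degree. A variant that fails near 38°C might just prefer the cooler animals.

So I'll compare all three strains at 30, 36, 37, 38 and 39°C, in broth and as agar spots, with well temperatures verified to ±0.2°C. I want variant growth rate over parent growth rate from at least three runs, since the parent will probably struggle too. Complementation should repair any drop.

I also need light-phase and dark-phase core readings from drug and vehicle mice. If the ratio is worse at vehicle temperatures, I'll request a treated group warmed to match. Losing the rescue would point to heat. Keeping it would leave immunity, mucosal damage or altered microbiota. The cooling idea rests on slim fungal evidence, so my own measurements must decide.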